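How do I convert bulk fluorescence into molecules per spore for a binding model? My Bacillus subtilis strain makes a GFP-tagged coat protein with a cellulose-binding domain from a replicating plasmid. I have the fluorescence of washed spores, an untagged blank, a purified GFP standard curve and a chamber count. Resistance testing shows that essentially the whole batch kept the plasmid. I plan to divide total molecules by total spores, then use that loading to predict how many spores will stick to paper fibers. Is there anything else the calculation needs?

First measure what fraction of your spores actually fluoresce. Locate a few hundred in brightfield, score them against your untagged strain, and calculate p = positives / spores scored. Repeat this for independent batches.

Your proposed division gives a valid population average, but the model would treat every spore as carrying that load. With plasmid expression, a sizable subset may be dark even if more than 99% are resistant. The marker says nothing about whether the mother cell produced the fusion and attached it successfully.

If M is your blank-corrected molecule estimate and N is your spore count, model pN labeled spores with a mean load of about M/(pN). Treat the remainder separately, initially using the background binding of untagged spores. If p were one half, for example, your original calculation would double the number of labeled particles and halve their loading. Check whether dark spores bind, since immature GFP is also invisible.

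For a more uniform population, integrate a single copy at amyE. This generally sacrifices brightness but labels upwards of 90%. That guidance comes from one species' exosporium proteins, so remeasure p for your coat anchor.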